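If you take something away and nothing changes, was it unimportant? Biochemists remove a methyl group from DNA by swapping thymine for uracil, then measure how tightly a protein binds. Affinity can barely move even when that methyl matters, probably because the complex settles into another arrangement that repays the lost energy.

Immunologists meet something similar when they feed activated dendritic cells galactose in place of glucose. Mitochondria make up for reduced glycolysis, the cell's energy alarm stays silent, and growth signalling seems not to need glucose. The mechanisms differ, but each measurement is blind to a change in how the result is achieved.

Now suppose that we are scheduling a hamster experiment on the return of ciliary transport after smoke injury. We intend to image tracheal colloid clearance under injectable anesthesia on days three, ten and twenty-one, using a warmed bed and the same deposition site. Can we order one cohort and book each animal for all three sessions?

That schedule relies on clearance meaning the same thing at every visit. But as mitochondria cover for glycolysis, exhalation may cover for cilia. In mice, quiet breathing can deliver roughly four fifths of normal clearance with no ciliary beating. If hamsters behave similarly, we would underestimate the injury and date recovery too early.

Nor could we subtract a baseline, because airflow's share shrinks as cilia return. Laboratories disagree even about mice, so begin with a pilot comparing breathing and euthanized hamsters. Healthy animals should keep most of their clearance after death, and those stripped of cilia should approach zero. If that holds, order a separate cohort for each day, deposit tracer immediately after confirmed euthanasia, and image horizontally at 37°C.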